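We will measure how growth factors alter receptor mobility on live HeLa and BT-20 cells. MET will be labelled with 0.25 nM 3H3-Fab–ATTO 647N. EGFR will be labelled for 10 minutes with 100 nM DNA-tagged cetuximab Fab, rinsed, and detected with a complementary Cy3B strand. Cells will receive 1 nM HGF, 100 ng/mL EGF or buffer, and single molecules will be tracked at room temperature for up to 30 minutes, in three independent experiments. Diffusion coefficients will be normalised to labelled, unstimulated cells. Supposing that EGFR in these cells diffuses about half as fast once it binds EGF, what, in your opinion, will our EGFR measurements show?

The EGFR measurement depends on whether a labelled receptor can still bind its ligand. Cetuximab binds domain III of EGFR, covers the EGF-binding site and hinders the extended conformation needed for dimerisation. Its Fab does the same. At 100 nM, far above its low-nanomolar dissociation constant, it will occupy most surface receptors before EGF arrives.

Some Fab will dissociate after rinsing, and EGF at roughly 16 nM can bind the freed receptors. However, those receptors have lost the DNA tag and are no longer visible. The tracked molecules are therefore precisely those that cannot bind EGF. Signalling from unlabelled receptors might affect them indirectly, but there is no reason to expect it to reproduce the twofold slowing. The authors should use a non-competing label, such as an extracellular SNAP or Halo tag, and confirm EGF-induced phosphorylation after labelling.

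As designed, I expect normalised EGFR diffusion coefficients near 1 in both cell lines, instead of 0.5, falsely suggesting that EGF has little effect on mobility.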